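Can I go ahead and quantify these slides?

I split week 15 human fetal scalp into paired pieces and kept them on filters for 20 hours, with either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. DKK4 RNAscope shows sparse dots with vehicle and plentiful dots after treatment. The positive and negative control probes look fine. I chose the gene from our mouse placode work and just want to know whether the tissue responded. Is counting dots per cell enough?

Yes, count them as usual. DKK4 is a poor choice for finding placodes in uncultured human fetal skin, where it stays below in situ detection even when RT-PCR is positive. Your pieces were cultured with WNT3A and RSPO2, which induce it, and a weak vehicle signal is expected from culture alone.

Use identical imaging settings and thresholds, score comparable epidermal regions blind to treatment, and compare each piece with its paired control, taking donors as replicates. A consistent increase shows that the explants responded to WNT stimulation.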